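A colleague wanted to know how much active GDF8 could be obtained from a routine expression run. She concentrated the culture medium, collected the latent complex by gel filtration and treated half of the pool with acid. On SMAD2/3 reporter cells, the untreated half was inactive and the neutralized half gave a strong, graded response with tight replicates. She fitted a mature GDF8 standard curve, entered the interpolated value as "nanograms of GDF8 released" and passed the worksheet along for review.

The worksheet establishes that acid generates SMAD2/3 activity, but it does not establish how much belongs to GDF8. Host proteins accompany the complex through gel filtration, and the cells respond to TGFβ and activins as well. A latent contaminant would reproduce both the inactive half and the graded response. Most of her signal may well be GDF8, but little is known about this background, and she has to measure her own.

The main repair is a parallel set of wells containing 100 nM GASP1. It selectively inhibits GDF8 and GDF11, whereas follistatin and receptor kinase inhibitors could remove unrelated activity too. The repeat should run as follows.

1. Make a mock from empty-vector cells, using the same medium volume, column fractions and degree of concentration.
2. Reserve some of each material untreated. Bring the pool, mock and buffer to pH 2.5, wait one hour and neutralize.
3. Assay them all in the responsive range of the curve, in the presence and absence of GASP1. Show that it fully inhibits a similar dose of mature GDF8.
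4. Express every response as a GDF8 concentration, since raw differences mislead on a nonlinear curve. Then calculate (uninhibited equivalents − inhibited equivalents) × dilution factor.
5. Test the assumption that the activities add. Different dilutions should give the same answer, and standard spiked into activated mock should be recovered.
6. Compare the activity left under GASP1 with the activated mock, expecting them to be close. An active mock beside inactive buffer implicates the medium, while active buffer suggests a pH artifact. If background is the larger share, clean up the pool before quantifying it.
7. Apply complex that has never seen acid to reporter cells one day after transfection with the protease TLL2. Include the mock, GASP1 and cells without the protease. This confirms the ligand independently, although activation efficiency may differ.

The column heading also needs changing to "GASP1-sensitive activity, mature GDF8 equivalents". Ligand can signal while still associated with its prodomain, so the assay cannot give nanograms released.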